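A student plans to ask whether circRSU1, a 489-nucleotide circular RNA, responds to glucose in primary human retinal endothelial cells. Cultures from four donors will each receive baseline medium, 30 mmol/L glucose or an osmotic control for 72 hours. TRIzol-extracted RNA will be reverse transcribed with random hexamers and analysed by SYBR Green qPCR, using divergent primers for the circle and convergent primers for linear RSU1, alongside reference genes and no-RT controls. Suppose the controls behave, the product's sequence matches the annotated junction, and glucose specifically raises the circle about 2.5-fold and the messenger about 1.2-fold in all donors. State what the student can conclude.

A circular RNA forms when the end of an exon is spliced back to the start of the same or an earlier exon. Divergent primers point away from each other on the ordinary messenger, but face each other across this back-splice junction, so they amplify the circle selectively. Random hexamers allow it to be copied despite its lack of a poly(A) tail, and sequencing confirms that the intended junction is being measured.

A genomic rearrangement, such as a tandem duplication within RSU1, could put the same exons in that order without any circle forming. However, the clean no-RT controls exclude amplification of the DNA itself, so the rearranged gene would have to be transcribed and spliced to give exactly the annotated junction. It would also have to be present in all four donors, and its transcript would have to respond to glucose about twice as strongly as the ordinary messenger. These are primary cells from separate people, with none of the genomic instability of a tumour line, so that explanation is too unlikely to affect the interpretation.

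The student can conclude that 72 hours in 30 mmol/L glucose raises circRSU1 about 2.5-fold in cultured human retinal endothelial cells, consistently across the four donors. The osmotic control shows that the rise is due to glucose itself and cannot be attributed to the extra osmolarity. Because linear RSU1 rises only about 1.2-fold, the ratio of circle to messenger roughly doubles (2.5/1.2 is about 2.1), so the circle is increased preferentially, beyond any general rise in the gene's expression. These are measurements of abundance, and the increase could come from more back-splicing, slower decay of the circle or both. The result should be reported as glucose-responsive circRSU1 expression, with each donor counted as one biological replicate.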